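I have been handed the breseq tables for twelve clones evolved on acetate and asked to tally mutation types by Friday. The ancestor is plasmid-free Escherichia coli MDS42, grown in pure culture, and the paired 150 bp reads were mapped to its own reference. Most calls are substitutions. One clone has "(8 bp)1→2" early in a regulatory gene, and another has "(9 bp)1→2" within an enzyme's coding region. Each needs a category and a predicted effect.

The ancestor is MDS42, a reduced-genome strain whose insertion sequences were deleted. In a genome with active elements, I would suspect that calls of these lengths were the target repeats of kilobase insertions that breseq had left unnamed. That requires an element able to move, and these pure, plasmid-free cultures have no source of one. I will therefore count both as small tandem duplications. The eight extra bases shift the regulator's reading frame, while the nine add three codons to the enzyme gene. Both go under small indels, and I can finish the tally.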